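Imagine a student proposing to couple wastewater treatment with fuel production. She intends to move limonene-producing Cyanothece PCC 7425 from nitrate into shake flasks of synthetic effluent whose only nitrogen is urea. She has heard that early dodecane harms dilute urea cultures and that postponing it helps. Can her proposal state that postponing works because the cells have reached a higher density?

No, she can offer density only as a candidate. A culture that has had three days to thicken has also had three days to adapt to urea, and either change might protect it.

Here is what she can state outright. In this strain, dodecane present from inoculation cuts growth and recovered limonene in dilute urea cultures, while hardly touching growth on nitrate. Adding it at 72 hours does less damage, though yield tops out near half the nitrate level. That remaining shortfall may belong to the solvent or to urea itself.

Now, how should she run it? First, she makes a reference medium of nitrate-free BG-11 containing 3.78 mM sodium carbonate, supplemented with 9.52 mM sodium bicarbonate and 2.92 mM calcium chloride. She washes the cells twice in it and inoculates at OD750 0.15 with 1 mM urea, leaving the solvent out. The flasks shake at 30°C under 18.75 µmol photons/m²/s. At 72 hours, a serviceable interval if not necessarily the best, she adds 20% dodecane by volume. On days 4 and 8 she supplies another 1 mM urea. Keep those doses small, because more than 2 mM at once shortens healthy growth and lowers biomass.

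Her effluent is a different medium, so there she should anticipate the problem and check for it. She adjusts it to the same urea dosing and sets up three treatments: dodecane immediately, dodecane at 72 hours, and none. Alongside them go controls with 2 mM nitrate for each 1 mM urea, which matches the nitrogen. Why include flasks without solvent? They tell her whether the cells simply grow badly in the effluent.

Finally, she compares total limonene per culture volume, since a sparse culture can look respectable per cell. She should write that density may contribute, and adopt whichever timing recovers the most limonene per litre of effluent.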